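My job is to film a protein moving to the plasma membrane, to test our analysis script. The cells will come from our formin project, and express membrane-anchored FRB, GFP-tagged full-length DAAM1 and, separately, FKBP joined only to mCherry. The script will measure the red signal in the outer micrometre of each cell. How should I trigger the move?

I'm relying on a tag to get something to the surface, and a protein held elsewhere won't turn up, however abundant it is. The channel CALHM6 can look inactive in macrophages that make plenty, probably because it remains inside them.

For that to trouble me, something would have to detain my cargo. FKBP–DAAM1 barely relocates with rapamycin alone, apparently because actin holds it, and needs a latrunculin pulse to set it loose. But in these cells DAAM1 is a separate molecule. My FKBP carries only mCherry, diffuses freely, and should reach the anchor within about four minutes.

The standard method will do. I'll record a baseline, add 1 µM rapamycin alone, and film for ten minutes.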